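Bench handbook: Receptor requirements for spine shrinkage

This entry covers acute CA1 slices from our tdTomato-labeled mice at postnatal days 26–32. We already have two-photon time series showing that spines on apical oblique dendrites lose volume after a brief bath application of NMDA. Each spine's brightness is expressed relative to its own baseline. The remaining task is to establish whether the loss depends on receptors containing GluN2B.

These volume losses arise when agonist binding signals through the GluN2B tail, independently of ion flow.

1. Choose conantokin-G, because it competes at the GluN2B glutamate site. Allosteric Ro 25-6981 spares shrinkage even with current halved, giving a false negative.
2. Incubate slices in 2 µM peptide or vehicle for 40 minutes before recording, to allow equilibration.
3. Maintain treatment during baseline, NMDA and follow-up, because washout would free the site.
4. Compare groups 50–60 minutes after NMDA to capture lasting change. Substantially reduced shrinkage supports GluN2B dependence.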